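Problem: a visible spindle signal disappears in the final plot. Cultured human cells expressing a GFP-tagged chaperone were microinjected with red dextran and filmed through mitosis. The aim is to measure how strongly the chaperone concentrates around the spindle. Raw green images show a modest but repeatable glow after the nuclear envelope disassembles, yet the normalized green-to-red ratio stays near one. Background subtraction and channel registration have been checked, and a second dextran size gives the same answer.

A flat ratio arises whenever both channels brighten equally. Both molecules may be filling organelle-free space, or the reference may be accumulating and cancelling real enrichment. Dextran does accumulate in C. elegans embryo spindles, with similar timing across sizes, so agreement between two sizes offers little reassurance. Polyethylene glycol (PEG) does not accumulate there. Evidence is sparse and may not transfer to fully open mitosis, so test it in your cells.

**Change the polymer.** Inject nonreactive rhodamine-PEG that intact nuclei exclude, with 20–40 kDa as a starting estimate for a 70 kDa protein. Its spindle-to-cytoplasm ratio should level off near one and match free GFP in separate cells. If it clearly exceeds GFP, replace the dye or polymer. Dextran exceeding both identifies the old reference as the problem.

**Measure again.** Excluding centrosomes, divide spindle intensity by concurrent cytoplasmic intensity to obtain N for each channel. Once PEG is steady, report E = N_chaperone/N_PEG together with N. Values above one support enrichment without establishing specific binding. If E remains one, passive filling is a sufficient explanation.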